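In purified budding yeast origin recognition complex (ORC), the arginine-finger mutant commonly used to block ATP hydrolysis also loses ATP-stimulated origin binding in gel shifts. ATP raises wild-type binding about sevenfold and mutant binding not at all, so using the mutant makes hydrolysis look necessary for binding when it is not. Use wild-type ORC with ATPγS instead, which binds about as well as with ATP.

With ATP, expect the mutant to bind weakly in gel shifts at 150 mM KCl and 0.3 mg/ml competitor DNA, but to look normal in DNase I footprints at 50 mM KCl and 0.08 mg/ml competitor. This is not a like-for-like comparison, because both method and buffer differ. Higher salt and competitor may expose the defect, but the mutant could instead fall off during electrophoresis, or protein preparations could differ. How the mutation removes ATP stimulation is unknown.

To measure binding:

1. Set up wild-type reactions with ATP, ATPγS and no nucleotide, keeping ORC below saturation. Treat nucleotide-free reactions with 0.25 U of apyrase before adding ORC.

2. Include a Walker A mutant as a control for ATP-independent binding, and a probe with a disrupted ORC site for specificity.

3. Calculate the bound fraction as shifted/(shifted + free), using the single-ORC band, and normalise to wild type with ATP on the same gel.

4. Divide binding with nucleotide by binding without it. A ratio near one means stimulation is lost.

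5. ATPγS is slowly hydrolysed, so measure turnover in long incubations. If it is substantial, first try a shorter incubation.

This binding behaviour holds for yeast Orc4-R267A and wild-type ORC on naked ARS1 DNA, in gel shifts without other loading proteins. The analogous human mutant also loses ATP-dependent binding. Check before relying on ATPγS with other species, origins or chromatin. The mutant still blocks hydrolysis and remains a reasonable choice for mild footprinting once checked.

ATPγS also inhibits hydrolysis by Cdc6 and Mcm2–7, so it cannot isolate ORC's contribution to helicase loading. If you use the mutant there, expect from just over half of wild-type loading down to a twentieth, with the worst loss at high salt. Titrate ORC and salt (250–350 mM potassium glutamate is workable), and do not attribute reduced loading to lost hydrolysis alone.

If you need the mutant or work in another system, compare identically handled mutant and wild type, with and without ATP, beside wild type with ATPγS, in your own buffer at subsaturating ORC. Rely only on an option that binds like wild type with ATP.

By default, use wild-type ORC with ATPγS to obtain origin-bound ORC with hydrolysis suppressed.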